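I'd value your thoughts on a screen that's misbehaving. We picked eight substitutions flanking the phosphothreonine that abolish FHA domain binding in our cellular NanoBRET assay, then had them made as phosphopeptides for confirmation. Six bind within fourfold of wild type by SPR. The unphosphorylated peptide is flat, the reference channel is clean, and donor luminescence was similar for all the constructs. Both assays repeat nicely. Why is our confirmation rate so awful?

Probably because those six substitutions reduce phosphorylation in cells. Flanking residues also form the kinase's recognition motif, and synthetic phosphopeptides bypass that step, so both assays could be right. Occupancy is roughly the phosphorylated fraction times P/(Kd + P), where P is free FHA concentration, so moderate defects in both phosphorylation and affinity can resemble complete loss.

1. Immunoprecipitate wild type and mutants and compare phosphorylated fractions by Phos-tag, including threonine-to-alanine and phosphatase-treated controls, or by targeted mass spectrometry. Phosphosite antibodies could mislead because you've altered their epitope.
2. If phosphorylation is normal, a fourfold affinity loss may be enough to drop BRET to background. Run acceptor titrations, checking acceptor expression, and look for recovery.
3. If neither explains it, check localisation and test binding with phosphorylated full-length protein.

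The other two are your best candidates for direct FHA contacts, especially if they sit at pT+3. In future, screen for phosphorylation before ordering peptides.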